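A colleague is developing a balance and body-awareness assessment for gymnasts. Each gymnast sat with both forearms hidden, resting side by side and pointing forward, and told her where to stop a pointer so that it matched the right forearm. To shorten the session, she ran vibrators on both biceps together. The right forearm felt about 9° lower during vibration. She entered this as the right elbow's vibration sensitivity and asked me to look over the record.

The felt position of one forearm depends partly on signals from the other when they lie parallel. Vibrating both biceps reduces the extension illusion by roughly a fifth, or 2–3°, even with a pointer response. Her score therefore probably understates what right-only vibration would give.

She should repeat the measurement with the left forearm rotated outward about 90° at the same elevation, which largely removes its influence. These sizes rest on limited evidence from young men, so she should check them in gymnasts by comparing left vibration on and off in both postures.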